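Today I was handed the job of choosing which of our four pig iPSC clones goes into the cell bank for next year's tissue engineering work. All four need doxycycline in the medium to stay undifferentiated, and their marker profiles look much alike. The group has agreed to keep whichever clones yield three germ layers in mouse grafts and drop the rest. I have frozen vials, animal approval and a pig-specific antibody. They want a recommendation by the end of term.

Most people would induce for a fortnight, then allow a month for differentiation. I could discard a useful clone that way, since established grafts can still need doxycycline and halve in diameter within a week without it. I'll supply 2 mg/mL in the water until each mass approaches 10 mm, welfare permitting, budgeting seven weeks. Then I'll stop, measure daily, and collect on day seven for germ-layer and pig-marker co-staining, sooner at half the diameter or 5 mm. The timing is poorly established, so I'll inspect each clone's growth curves before rejecting it.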